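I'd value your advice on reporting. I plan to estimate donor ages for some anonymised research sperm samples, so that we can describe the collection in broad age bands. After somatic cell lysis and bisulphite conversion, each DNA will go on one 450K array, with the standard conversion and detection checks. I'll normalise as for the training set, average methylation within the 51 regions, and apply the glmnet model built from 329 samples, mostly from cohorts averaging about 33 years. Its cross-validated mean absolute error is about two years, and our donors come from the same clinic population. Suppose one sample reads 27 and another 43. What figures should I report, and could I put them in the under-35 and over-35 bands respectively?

The detail I notice is that each sample gets just one array, so you won't see how much its predicted age would move on a repeat run. Could chip or conversion differences move it far enough to change the band?

Both readings are eight years from your boundary, so that is the size of error we would need. The cross-validated error of about two years was itself obtained from array measurements, which means it already includes ordinary technical noise along with biological differences between men. Averaging probes within regions, and then combining 51 regions, also damps the noise from individual probes. A shift shared across a whole run wouldn't average away, but you are using the same platform and normalisation, with conversion and detection checks to catch poor arrays. Nothing here suggests a shift of anything like eight years.

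If the errors are roughly normal, a mean absolute error of two years corresponds to a standard deviation of about two and a half, so roughly 95% of estimates should fall within five years of the truth. Eight years is about three standard deviations, and the error would have to be in the one direction that crosses 35. Your donors come from the same clinic population, so that error estimate is a reasonable one to use. Penalised models also tend to pull predictions towards the training mean, about 33 here, which gives no reason to think these two have been pushed outwards across the line. A second array would be very unlikely to change either assignment.

So yes, I'd report them as methylation-estimated ages of about 27 and 43 years, stating the mean absolute error of about two years. If you want ranges, roughly 22 to 32 and 38 to 48 would be fair. Put the first in the under-35 band and the second in the over-35 band.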